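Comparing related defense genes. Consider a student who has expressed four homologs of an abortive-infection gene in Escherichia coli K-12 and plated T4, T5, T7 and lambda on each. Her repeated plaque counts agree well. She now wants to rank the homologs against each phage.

Ranking should wait until every pair has been tested in liquid, because phages with reduced yields can consistently form normal numbers of plaques. Infect equally growing defense and empty-vector cultures at 0.001 to 0.01 phage per cell. After at least hundredfold control amplification, but before the plateau, titer the supernatants on a defense-free host. Within each phage, rank by log10(control titer / defense titer), averaged over at least three biological replicates. This can reveal stronger, more reproducible protection, although the evidence concerns one gene family, so present the plating results alongside for comparison.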